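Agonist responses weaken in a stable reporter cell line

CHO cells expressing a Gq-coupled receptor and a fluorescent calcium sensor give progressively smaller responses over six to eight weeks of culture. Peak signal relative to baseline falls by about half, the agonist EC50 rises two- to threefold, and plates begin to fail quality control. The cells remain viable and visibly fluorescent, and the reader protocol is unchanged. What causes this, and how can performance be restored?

The likeliest cause is loss of receptor expression, through promoter silencing or overgrowth by low-expressing cells. Falling receptor reserve raises the EC50 and then lowers the maximum. Visible fluorescence shows only that the sensor is still expressed.

The quickest remedy is to thaw an early vial, maintain selection for both constructs, and split before about 80% confluence. Bank plenty of cells immediately and limit use to roughly ten passages, or use frozen, assay-ready aliquots.

To confirm the cause, compare early and late cells on one plate with an agonist curve, 10 to 100 µM ATP to activate endogenous P2Y receptors, and 1 to 5 µM ionomycin. A weak agonist response with normal controls points to the receptor, which surface staining or binding can verify. Weak ATP responses with normal ionomycin suggest impaired signalling or calcium stores, so check density and test for mycoplasma. A weak ionomycin response or raised raw baseline suggests a sensor problem or elevated resting calcium.

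If early cells also respond poorly, prepare fresh agonist and check the serum lot. Serum can contain ligands that desensitise the receptor, in which case dialysed serum or overnight serum reduction helps.

Without good early stocks, reclone and select by agonist response, since the brightest cells may simply have high resting calcium. Recurrent drift justifies rebuilding the line with inducible receptor expression.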